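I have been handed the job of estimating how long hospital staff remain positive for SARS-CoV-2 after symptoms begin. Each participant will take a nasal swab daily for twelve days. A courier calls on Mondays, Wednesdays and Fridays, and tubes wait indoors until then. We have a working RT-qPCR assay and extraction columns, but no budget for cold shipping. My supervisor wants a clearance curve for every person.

The end of each curve depends on weak positives, and my swabs will wait for unequal times. If nasal RNases eat into the signal, I could mistake a weekend delay for clearance. Digesting samples on arrival cannot bring that RNA back.

So the proteinase K has to be there before the swab is. I will dispense 1 mL per tube at 0.4 mg/mL in nuclease-free water. My instinct says that unbuffered enzyme will die, but it remains usable for roughly two weeks at room temperature, which covers a freshly made kit.

I must process every swab within three days, so Monday's delivery gets done on Monday. Tubes will stay shut through half an hour at 37°C and half an hour at 75°C, and I will handle them as infectious until that step is validated. Then I will extract, since faint signals matter here.

These holding times have little evidence behind them. Before enrollment, I will test paired patient swabs and follow low-level virus in pooled nasal fluid at zero, one and three days, using both new and aged tubes.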